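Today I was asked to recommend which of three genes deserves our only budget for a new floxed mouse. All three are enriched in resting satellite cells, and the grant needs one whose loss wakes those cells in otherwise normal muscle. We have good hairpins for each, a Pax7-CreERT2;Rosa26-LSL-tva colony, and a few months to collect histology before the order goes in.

Injuring muscle to help infection would rank these genes on regeneration instead. RCAS prefers cycling cells, but concentrated mCherry-shRNA virus can label enough without injury. I'll inject tail veins on three successive days, starting three days after tamoxifen, and harvest three weeks later. Scramble-labeled single cells should be over 95% Pax7+ and under 5% MyoD+. I'll favor the knockdown that most clearly raises both MyoD and labeled fibers per labeled single cell. Other groups' results are mixed, so I'll pilot labeling efficiency before staking the order on this.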